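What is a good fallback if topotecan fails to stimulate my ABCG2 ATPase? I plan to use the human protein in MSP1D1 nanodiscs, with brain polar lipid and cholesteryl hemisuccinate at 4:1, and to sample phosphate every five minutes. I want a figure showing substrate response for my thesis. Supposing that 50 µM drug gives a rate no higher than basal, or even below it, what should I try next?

Best answer: Your baseline is itself a working cycle, with a speed that depends on the protein's environment. Adding substrate swaps some of those cycles for loaded ones, and wherever the replacements take longer, the total drops. In your discs the drug-free cycle is quick and the topotecan cycle is slower, so expect a decrease. You could easily discard good protein over that, or decide that it was already running flat out.

The basal rate in discs isn't a maximum, though: estrone-3-sulfate pushes it higher. It is topotecan's effect that flips with reconstitution, from stimulation in liposomes to slowing in discs, probably because this larger substrate makes the transporter slower to close.

So try 50 µM estrone-3-sulfate next, beside topotecan, a known inhibitor and a drug-free sample, all from one preparation. Use 2 mM ATP and 10 mM MgCl₂ at 37 °C. If estrone-3-sulfate stimulates, your discs are responsive. Then titrate topotecan, confirm the decrease in a fresh reconstitution, and repeat in proteoliposomes, plotting absolute rates for both systems.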